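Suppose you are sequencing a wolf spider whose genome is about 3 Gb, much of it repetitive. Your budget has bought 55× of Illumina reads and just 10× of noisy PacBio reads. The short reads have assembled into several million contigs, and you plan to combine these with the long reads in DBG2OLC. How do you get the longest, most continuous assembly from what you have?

First plot each contig's depth against its length. The long contigs cluster at single-copy depth. Keep only contigs over about 300 bp within that band, starting at half to 1.5 times its centre. Why? Contigs are anchors for overlapping long reads. Deep ones link unrelated reads through repeats, shallow ones are often errors, and tiny ones say little. You may discard most contigs and around 40% of their bases, yet get a longer, more contiguous assembly, because long reads still carry that sequence. Evidence is limited, so compare with an unfiltered run.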